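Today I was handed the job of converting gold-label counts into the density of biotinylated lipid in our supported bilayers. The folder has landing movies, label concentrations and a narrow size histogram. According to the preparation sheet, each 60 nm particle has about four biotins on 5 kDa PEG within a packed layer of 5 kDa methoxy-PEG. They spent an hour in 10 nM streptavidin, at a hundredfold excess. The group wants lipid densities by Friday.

Both PEGs are 5 kDa, which means those few biotins are probably submerged in the coat. Streptavidin might reach them at 10²–10³ M⁻¹s⁻¹ instead of its usual 10⁷. Even taking the faster buried value, f = 1 − exp(−kCt) gives under 4% occupancy for 10 nM and 3,600 seconds. Nearly nine labels in ten could be blank, regardless of the excess. I would then mistake inactive labels for scarce lipid.

My first priority is therefore to make labels with a 3 kDa background under the same tether. If I cannot get that PEG, micromolar streptavidin is my fallback, although it will not prove saturation.

Next I will run the particles slowly into stirred protein at 10, 100 and 1,000 nM and wait an hour. I will wash them, bring old and new labels to the same concentration, and record initial landing rates on identical biotin bilayers. A bilayer blocked with free streptavidin supplies the background to subtract. The size histogram cannot do this job, because loaded and blank labels can look alike.

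My reference must stop improving as protein increases, so I will extend the series if necessary. It must also land well below the transport limit. If it does not, I will reduce the surface biotin.

Then I can estimate m = N × (rate/reference rate), with N no greater than four, and take exp(−m) as the blank fraction. Below a quarter of the reference rate, I should see plenty of labels visit without sticking. A longer incubation will show whether their sites are slow or permanently hidden.

I am assuming that landing scales with protein number, and borrowing kinetics that may not suit this particle size. I will only report lipid densities after remeasuring with saturated labels calibrated on bilayers of known composition.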